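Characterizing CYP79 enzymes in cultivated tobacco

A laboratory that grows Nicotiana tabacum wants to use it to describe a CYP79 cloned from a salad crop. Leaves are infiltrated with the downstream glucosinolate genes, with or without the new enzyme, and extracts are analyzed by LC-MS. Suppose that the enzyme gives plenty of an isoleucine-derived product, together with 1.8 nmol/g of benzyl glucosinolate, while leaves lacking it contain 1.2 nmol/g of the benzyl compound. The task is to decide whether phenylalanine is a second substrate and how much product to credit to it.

Begin by adding a second control, an active CYP79 that does not use phenylalanine, such as CYP79D2. It reveals whether the host's benzyl production survives when a CYP79 is at work. Simply taking 1.2 from 1.8 assumes that it does, yet such background can disappear altogether. The difference would then be too low by the whole control value, however many leaves were sampled.

The rest of the procedure is as follows.

1. Hold the downstream genes and each strain's dose constant, and quantify every product in both controls.
2. Tabulate uncorrected amounts with the two controls and the detection limits.
3. See whether the unrelated enzyme lowers the background. Subtract only if the background proves stable. For the plentiful isoleucine product, the choice hardly matters.
4. Bracket the enzyme's share between max(0, M − B) and M, where M is the candidate mean and B is the mean without a CYP79. Here that gives 0.6–1.8 nmol/g, ignoring sampling error and assuming that the enzyme does not stimulate host production.
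5. Count a significant excess over B as support, and leave a tie undecided. A signal that survives beside abundant other products, when a similarly active control eliminates it, suggests weak activity. Test for oxime formation in microsomes supplied with phenylalanine alone.
6. Use the aliphatic and aromatic core pathways in turn before ranking or rejecting substrates, because the choice can alter yields severalfold. Keep chain elongation genes to a separate treatment.

Evidence for suppression is sparse and comes from highly active enzymes in N. benthamiana, so step 3 is the check for this host. Weak enzymes may suppress less, which is why the second control must not be subtracted either. The final profile describes the enzyme in tobacco with those partner genes, and does not establish its role in the crop.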